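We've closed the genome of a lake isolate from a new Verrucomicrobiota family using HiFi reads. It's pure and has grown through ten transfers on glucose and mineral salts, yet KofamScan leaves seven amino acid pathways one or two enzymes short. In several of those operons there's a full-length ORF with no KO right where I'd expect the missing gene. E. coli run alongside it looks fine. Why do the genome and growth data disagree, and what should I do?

Trust the growth data. Ten transfers rule out carryover, so your isolate makes its amino acids and the annotation is almost certainly missing the enzymes. KofamScan's thresholds are derived from KEGG sequences, and real orthologs from a new family often score below them. E. coli shows only that the pipeline runs properly.

Rerun with -f detail. For each unannotated protein, collect hits with an e-value of at most 1e-5 and a bit score of at least half the profile's threshold, and assign a KO only if they all name the same one. Lowering thresholds without that condition misassigns paralogs. The anvi'o program anvi-run-kegg-kofams automates this (set its bit score fraction to 0.5).

Now look up those ORFs. A hit to the expected KO, covering most of the profile and sitting in the right operon, is good evidence. Rescued proteins can act on related substrates, so back it up with InterProScan or eggNOG-mapper and check the catalytic residues. For stubborn ORFs, including those matching several KOs, use HHpred, or predict a structure and search with Foldseek.

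Then run the proteome through GapMind for amino acid biosynthesis, which takes minutes and includes alternative enzymes and routes that KEGG modules miss. Those are the next likeliest explanation, especially for aminotransferase and phosphatase steps, where unrelated or broad-specificity enzymes often substitute. For anything left, check for fusions and use tblastn to find uncalled genes.

Report the strain as prototrophic, with the rescued genes listed as putative and the remaining steps as unidentified. If a particular assignment matters, test it by complementing the corresponding E. coli Keio auxotroph on minimal medium.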